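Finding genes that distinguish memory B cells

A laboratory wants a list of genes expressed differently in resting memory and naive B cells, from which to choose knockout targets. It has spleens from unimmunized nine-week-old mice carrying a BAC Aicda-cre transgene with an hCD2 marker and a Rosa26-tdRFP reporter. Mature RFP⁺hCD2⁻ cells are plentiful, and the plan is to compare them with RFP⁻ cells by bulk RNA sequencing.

A gene list from this comparison could miss much of the memory program, because both samples may be largely naive. Developing B cells can make enough Cre to switch on RFP permanently without staining for hCD2. Their descendants pass any maturity gate.

Before making libraries, measure the labeled fraction of transitional T2 cells (b) and of mature non-germinal-center cells (f) in each spleen. Given stable labeling and equal survival, b/f approximates the share of mature labeling inherited from development. A value near one means that RFP barely selects for memory. Laboratories differ on this background, so check your own colony.

Then demand separate evidence of memory. From CD93⁻CD43⁻CD38⁺GL7⁻RFP⁺hCD2⁻ B cells, sort those that are IgM⁻IgD⁻, preferably with positive IgG or IgA staining. Pool spleens if RNA is limiting, and keep the gate narrow. Confirm that mutated JH4 intron sequences are more frequent than in unlabeled naive cells. Report the resulting genes as a switched-memory signature, since genuine unswitched memory was sacrificed to obtain it.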